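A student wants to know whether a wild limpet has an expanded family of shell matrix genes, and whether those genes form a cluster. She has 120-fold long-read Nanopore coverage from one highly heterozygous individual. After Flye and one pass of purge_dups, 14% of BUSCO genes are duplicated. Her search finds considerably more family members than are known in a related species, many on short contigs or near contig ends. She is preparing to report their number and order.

Question 1. Can she trust the count, or get there by purging again?

She cannot trust it yet. Divergent alleles may have assembled separately, posing as extra genes and breaking the cluster. Further purging might lower the count, but would leave the cluster in pieces.

Question 2. What should she do first?

She should align her reads to the entire draft with LAST and last-split, discard only those belonging to haplotigs flagged by purge_dups, and assemble anew with Flye. She repeats this until none are flagged, adjusting cutoffs every round because filtered loci lose about half their depth.

Question 3. Which assembly should supply her answer?

She should polish and annotate the round with the best compromise between contig N50 and BUSCO duplication, provided completeness holds. It need not be the last. Because the procedure is not widely validated, she should compare it with her once-purged draft and map back all the original reads. Real copies should generally show full depth, unless their alleles are too divergent to align. The gene order will describe a mosaic of both haplotypes.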